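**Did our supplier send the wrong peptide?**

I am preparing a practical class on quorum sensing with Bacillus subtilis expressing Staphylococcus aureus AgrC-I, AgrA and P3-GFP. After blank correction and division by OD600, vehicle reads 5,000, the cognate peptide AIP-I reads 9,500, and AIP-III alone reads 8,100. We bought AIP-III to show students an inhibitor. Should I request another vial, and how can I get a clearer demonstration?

Correctly made AIP-III would give numbers like these. Your fractional activation is (8,100 − 5,000)/(9,500 − 5,000), or about 0.7, which is what to expect from this peptide on AgrC-I in Bacillus. It remains an inhibitor in group-I S. aureus. Membrane composition might explain the difference, but that is unproven.

For a clearer demonstration of specificity, pair AIP-I with AIP-II, which tends to fall below vehicle. Then titrate AIP-III against a fixed AIP-I dose. If it pulls the signal down, you have partial agonism to show the class, although the drop may be small or undetectable.

Your roughly twofold window is also unsurprising, since AgrA activates P3 even without peptide. Compare uninduced cells and an AgrA-only strain to trace the background, then try less inducer while checking growth and inhibitor responses again.

Have students test any unknown both alone and in competition, and explain that claims about direction or strength in S. aureus need a reporter in that species. Putting the whole operon into Bacillus will not substitute for one.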